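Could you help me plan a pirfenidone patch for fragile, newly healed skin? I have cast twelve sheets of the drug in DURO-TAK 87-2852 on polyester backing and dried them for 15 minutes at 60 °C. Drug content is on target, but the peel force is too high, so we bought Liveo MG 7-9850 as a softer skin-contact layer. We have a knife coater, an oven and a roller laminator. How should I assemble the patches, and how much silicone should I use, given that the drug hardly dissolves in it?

Spread the silicone on the matrix while it is liquid and cure it there. If you cure it separately and laminate it, it can stay on the skin when the patch comes off. Cured gel probably releases from acrylic as it does from skin, while liquid wets the surface and anchors before setting.

1. Dry your sheets further, starting with one hour at 80 °C. Confirm that they are uniform and hold under 1% residual solvent, because both affect the cure.
2. Cool each sheet and tape it flat, matrix upward, on paper, which resists warping in the oven.
3. Combine the silicone parts 1:1 in a centrifugal mixer, or stir and degas. You have about 30 minutes at 25 °C to use the mixture.
4. Coat with a knife wider than the matrix, aiming for 15–20 mg/cm². Treat 10 mg/cm² as borderline, since thin layers may cure incompletely and detach.
5. Cure for 20 minutes at 80 °C or 10 minutes at 100 °C.
6. Punch equal discs from coated and uncoated material, and divide their mass difference by the disc area to get the silicone area weight. A 600 µm gap is a reasonable first try, but adjust it for your coater and underlying layers.
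7. Roll a low-density polyethylene liner onto the cured surface, then cut. You do not need fluorosilicone.
8. Press samples from the first sheet onto a test surface and peel them off. If silicone smears or transfers, revisit drying, thickness and cure before coating the rest.
9. Assay drug content and release.

Do not thin the silicone because of solubility alone. Expect little change in pirfenidone release between 10 and 20 mg/cm², although the evidence is limited, so compare two weights yourself. Any clinical use on wounds will also need validated sterilization and safety testing.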